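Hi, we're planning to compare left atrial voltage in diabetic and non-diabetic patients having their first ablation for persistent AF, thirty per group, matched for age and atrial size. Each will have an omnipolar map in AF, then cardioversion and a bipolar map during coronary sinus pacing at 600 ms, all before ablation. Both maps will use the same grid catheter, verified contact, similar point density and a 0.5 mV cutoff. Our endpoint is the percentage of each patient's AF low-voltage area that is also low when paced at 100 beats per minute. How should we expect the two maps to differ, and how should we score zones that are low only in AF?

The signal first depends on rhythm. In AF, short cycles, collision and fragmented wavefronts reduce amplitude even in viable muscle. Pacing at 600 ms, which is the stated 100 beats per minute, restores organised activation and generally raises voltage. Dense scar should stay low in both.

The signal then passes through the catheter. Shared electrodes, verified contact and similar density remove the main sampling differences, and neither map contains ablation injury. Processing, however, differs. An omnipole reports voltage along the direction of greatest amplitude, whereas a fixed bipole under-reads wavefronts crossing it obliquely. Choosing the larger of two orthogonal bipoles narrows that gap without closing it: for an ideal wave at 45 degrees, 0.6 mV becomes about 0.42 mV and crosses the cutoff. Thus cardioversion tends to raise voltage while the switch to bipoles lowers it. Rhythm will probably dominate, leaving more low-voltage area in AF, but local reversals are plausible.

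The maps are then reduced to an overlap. Does that number require knowing why they disagree? It asks how much of the area low in AF also reads low on a conventional bipolar map at 100 beats per minute. Direction dependence is part of that measurement, made with the same catheter and pacing site in both groups. It would matter if overlap were taken as proof of fixed scar, but the endpoint makes no such claim. Likewise, a zone preserved at 600 ms might lose voltage at a faster rate, yet that would not alter its reading at the rate specified. The two planned maps supply everything in the fraction.

Go ahead as designed, expecting a smaller low-voltage area during pacing. For each patient, divide the area below 0.5 mV on both maps by the area below 0.5 mV in AF, and compare these percentages between diabetic and non-diabetic patients. Zones low only in AF belong in the denominator and stay out of the numerator. Describe them as preserved at 600 ms, since these maps do not establish whether they are healthy or diseased.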